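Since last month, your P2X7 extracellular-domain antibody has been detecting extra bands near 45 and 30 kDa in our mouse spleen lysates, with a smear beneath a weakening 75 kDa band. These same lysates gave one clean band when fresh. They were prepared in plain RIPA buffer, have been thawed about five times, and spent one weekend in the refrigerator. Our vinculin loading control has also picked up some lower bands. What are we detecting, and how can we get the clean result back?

You are most likely detecting proteolytic fragments of P2X7. The fading 75 kDa band, the smear and the new vinculin bands all point to degradation during thawing and refrigeration. Spleen is rich in proteases, and plain RIPA won't stop them.

These lysates can't be rescued, so prepare more from fresh or snap-frozen spleen in ice-cold RIPA with a freshly added protease inhibitor cocktail, 1 mM PMSF and 1 to 5 mM EDTA. Clear at 4°C and store single-use aliquots at −80°C, denaturing some immediately in sample buffer.

Run old and new lysates side by side. A clean 75 kDa band in the new one confirms degradation. If it shows extra bands despite intact vinculin, try a fresh antibody aliquot and a secondary-only control for endogenous immunoglobulin.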